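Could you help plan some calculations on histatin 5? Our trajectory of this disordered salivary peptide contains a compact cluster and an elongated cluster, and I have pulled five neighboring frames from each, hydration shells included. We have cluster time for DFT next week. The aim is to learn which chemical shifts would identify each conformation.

Run the DFT in a water continuum, with every explicit water removed. Five frozen shells differ enough to swamp most of the contrast between clusters. The price is underestimated amide proton shifts, an error that largely disappears on subtraction.

This week, try UCBShift-X, which is cheap and may discriminate better. For both methods, divide each nucleus's difference in means by its pooled standard deviation and shortlist values above 3.29. Don't preselect by atom type.

Not every group finds waters harmful, so restore them for several residues and compare the spreads.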